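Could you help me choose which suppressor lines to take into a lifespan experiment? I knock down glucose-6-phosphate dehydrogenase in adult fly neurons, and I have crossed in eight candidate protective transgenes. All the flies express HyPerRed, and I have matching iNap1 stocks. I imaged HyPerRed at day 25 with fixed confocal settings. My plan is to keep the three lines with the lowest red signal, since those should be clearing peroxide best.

Hold the ranking until you know that the sensor works in every line at day 25. Weeks of impaired antioxidant metabolism can extinguish fluorescent redox sensors beyond the fading that comes with age. An ineffective transgene could leave the brain dark, while a protective one preserves fluorescence, so you might select your worst lines. Fixed settings cannot prevent this.

1. Image all eight lines, knockdown alone and controls at several ages, beginning about five days after induction. Define background with sensorless brains, and add a redox-insensitive reference fluorophore if you have a free channel.

2. Image the iNap1 stocks too. Stress should raise HyPerRed and lower iNap1 excited at 405 nm. If both fall, suspect failure.

3. Challenge permeabilized brains from every line at every age. For HyPerRed, try 600 µM peroxide followed by 10 mM pyruvate. For iNap1, try 100 µM cumene hydroperoxide followed by 40 µM NADPH. These larval conditions may need adjusting. Compare lines only at ages when all are visible and responsive, and count dark brains as unmeasurable for each genotype.

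4. Check iNap1 saturation with (Rbaseline − Rmin)/(Rmax − Rmin), where R is sensor divided by reference, Rmin follows oxidant and Rmax follows NADPH. Values near one mean depletion could be hidden. Check pH separately.

5. For day 25, stain fixed brains for 4-hydroxynonenal and divide by N-cadherin staining in a defined region. This gives you lipid damage independently of the sensors, though it does not give peroxide concentration.

6. Score neurodegeneration, including knockdown flies fed 0.36 mM ascorbate and 0.46 mM α-tocopherol, to test whether oxidation contributes.

Advance lines that reduce late damage and degeneration, using validated imaging as support. Evidence for sensor loss is limited and its onset is unknown, so your existing images may still be usable if every line passes at day 25.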